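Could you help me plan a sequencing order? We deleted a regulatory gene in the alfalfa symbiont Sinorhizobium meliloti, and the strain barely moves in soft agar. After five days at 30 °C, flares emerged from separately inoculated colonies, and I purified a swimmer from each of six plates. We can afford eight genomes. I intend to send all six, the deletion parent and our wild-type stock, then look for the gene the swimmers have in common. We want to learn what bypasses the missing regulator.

Give two of those slots to wild type that has been through your plates. The advancing front favors any cell that spreads faster, so a swimmer can gain both a suppressor and a general improvement within days. If the improvements concentrate in one gene and the suppressors scatter across several, your search will return the wrong gene. The wild-type stock cannot warn you, because it never faced that selection.

1. Inoculate independent wild-type colonies beside the mutant, using the same medium and lighting, for five days at 30 °C. Pick and purify their edges exactly as you did the flares, even if the halos look ordinary.

2. Sequence both unselected parents, four independent swimmers and two independent wild-type edge isolates. Freeze the spare isolates.

3. Remove each parent's variants from its descendants' lists. Inspect read coverage too, so that you catch large deletions.

4. Compare the backgrounds gene by gene. A gene altered in both is probably an adaptation to soft agar, even when the substitutions differ and every swimmer has one.

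5. Sort the changes found only in the mutant background by operon and pathway before discarding single hits. Favor those that should counteract the deletion. If your regulator normally restrains a response, look for damage to that response's activators.

6. If a recurrent gene is absent from the controls, sequence that gene alone in more wild-type edge isolates. When a fraction f of lineages acquire a hit, n controls miss it with probability (1 − f)^n. For f = 0.5, two controls miss it one time in four.

7. Check whether the swimmers reverse the underlying defect, for instance by restoring flagellin if it was lost. Rebuild the candidate and the shared mutation separately and together in the unselected mutant, and put the shared mutation into wild type. Measure spreading early, before fresh suppressors arise.

Report candidates until those strains are tested. The evidence for this complication is limited, its frequency in your species is uncertain, and a shared mutation may still contribute to the rescue.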